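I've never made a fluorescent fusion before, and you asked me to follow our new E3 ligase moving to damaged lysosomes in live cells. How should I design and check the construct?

I'd make both N- and C-terminal mEGFP fusions, with a flexible glycine/serine linker of 10 to 15 residues, and keep whichever behaves like the untagged ligase. Stick to monomeric tags, since self-associating ones can exaggerate recruitment. Check the domains first, because HECT ligases need a free C terminus, as do some RINGs, and an N-terminal tag blocks myristoylation or signal peptides.

Use a weak or inducible promoter, ideally in a stable line, since excess ligase can aggregate and mask recruitment. Remove the stop codon before a C-terminal tag, then check the following:

- Sequence the whole plasmid, and blot for a full-length fusion about 27 kDa larger than the ligase, with little free GFP.
- Compare its location with the endogenous protein by antibody staining, or with an HA-tagged version.
- Test whether it restores substrate ubiquitination in knockout cells, or at least autoubiquitinates.

For imaging, coexpress mCherry-galectin-3 to mark damage, add 0.5 to 1 mM LLOMe, and image every minute for an hour at 37 °C, starting with a few baseline frames. Include vehicle and mEGFP-only controls. Avoid LysoTracker as your marker, because damaged lysosomes lose it.

If the signal is too faint, try HaloTag with a bright dye, or a catalytically inactive mutant, which is often more stable. Compare the mutant with wild type using the same tag, as it may be recruited poorly if your ligase, like Parkin, builds its own ubiquitin docking sites.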